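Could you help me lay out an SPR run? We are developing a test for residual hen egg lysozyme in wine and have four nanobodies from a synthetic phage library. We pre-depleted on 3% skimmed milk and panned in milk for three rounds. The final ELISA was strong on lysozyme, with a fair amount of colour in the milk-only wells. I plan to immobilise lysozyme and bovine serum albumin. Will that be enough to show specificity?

Add purified bovine α-lactalbumin as your first control. This milk protein shares lysozyme's fold despite modest sequence identity and opposite net charge. Depleting and panning in milk can leave clones that bind it as tightly as lysozyme, and serum albumin would not expose them. The colour in your milk-only wells is another reason to look.

1. Immobilise lysozyme and α-lactalbumin at similar, modest densities, and record whether the latter is calcium-depleted.
2. Inject each nanobody over both in twofold steps from about 0.08 to 10 µM, going lower if responses saturate.
3. Test serum albumin at the top concentration, plus cytochrome c as a charge control if space permits.
4. Repeat the panel with the unselected parent scaffold.
5. Fit both titrations with one model and report Kd(α-lactalbumin)/Kd(lysozyme). Treat any Kd above 10 µM as approximate.

A ratio near one means the clone cannot distinguish them. Binding to α-lactalbumin with the other controls negative suggests a shared epitope. If no clone is selective enough, consider reselecting without milk, counter-selecting on purified α-lactalbumin, and repeating this run.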